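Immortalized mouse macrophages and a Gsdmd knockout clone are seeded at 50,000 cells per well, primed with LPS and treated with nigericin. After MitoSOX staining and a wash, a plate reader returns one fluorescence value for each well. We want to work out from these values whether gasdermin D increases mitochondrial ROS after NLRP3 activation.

Well fluorescence is approximately retained cells, N, times signal per cell, s. Therefore:

F(WT)/F(KO) ≈ [N(WT)/N(KO)] × [s(WT)/s(KO)].

If half the wild-type cells rupture, the first factor cancels a doubling of the second. We need that first factor near one without disabling gasdermin D. Glycine prevents rupture while leaving the pores active.

Run both genotypes with and without 5 mM glycine, from one hour before nigericin through reading. Protection is not assured for every trigger, so confirm matched lactate dehydrogenase release and cell counts. The fluorescence ratio then approximates the per-cell ratio.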